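Patches of slow-growing cells occupy more of the developing wing in female fruit flies than in males, for reasons unknown. Collect mostly females in a treated group, and a useless treatment can appear to rescue those cells.

A window in a young pig's skull misleads differently. As the bone remodels, labelled brain sites can end up beneath its rim, suggesting that the label failed. In fly and pig alike, a change in what gets seen is mistaken for a biological result.

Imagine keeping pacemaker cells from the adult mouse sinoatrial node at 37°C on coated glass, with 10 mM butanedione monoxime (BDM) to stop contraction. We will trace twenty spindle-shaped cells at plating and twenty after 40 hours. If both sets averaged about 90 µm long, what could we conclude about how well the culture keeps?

Tracing only spindles creates a window that cells leave as they round up. The remainder, like the surplus females, can make a treatment look protective. We could conclude only that some long cells remain.

In fact, cells in BDM can shorten and round up by 40 hours much as untreated ones do, while a handful look new. Use 20 µM (S)-nitro-blebbistatin to retain both length and spindle fraction; about 6.5 µM ordinary blebbistatin retains length but sacrifices some spindles. Not every laboratory agrees, so test the supplements against plain medium within each isolation. Photograph random fields at both times, and report length together with the percentage of all cells that remain elongated.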